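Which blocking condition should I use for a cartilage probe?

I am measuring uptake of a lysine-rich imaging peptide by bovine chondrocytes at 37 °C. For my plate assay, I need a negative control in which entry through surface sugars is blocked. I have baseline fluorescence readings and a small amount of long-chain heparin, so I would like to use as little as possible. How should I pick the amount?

Run a dilution series and pick a dose that demonstrably blocks. Estimate binding sites per chain by dividing heparin's charge magnitude by the peptide's charge, then span from fewer sites than peptides to at least three sites per peptide.

Economizing could make your negative control several times brighter, because scarce long chains can collect peptide into clumps that cells probably endocytose. That effect reverses with surplus heparin or at 4 °C, and short fragments that form no clumps give no boost. Some labs see inhibition even at low doses, so arithmetic alone cannot choose for you.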